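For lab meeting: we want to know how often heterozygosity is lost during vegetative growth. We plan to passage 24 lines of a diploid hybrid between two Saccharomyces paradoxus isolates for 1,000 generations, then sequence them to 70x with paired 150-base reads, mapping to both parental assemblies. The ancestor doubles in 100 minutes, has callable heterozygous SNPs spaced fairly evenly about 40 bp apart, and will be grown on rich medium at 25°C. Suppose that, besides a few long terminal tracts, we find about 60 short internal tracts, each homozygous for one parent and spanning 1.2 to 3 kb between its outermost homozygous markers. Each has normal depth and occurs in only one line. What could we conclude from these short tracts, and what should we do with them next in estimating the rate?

Short internal homozygous tracts suggest mitotic gene conversion, provided that nothing else could produce the same pattern.

Sequencing error or point mutation could make one marker homozygous, but these tracts span roughly 1,200/40 = 30 to 3,000/40 = 75 marker intervals, all favoring one parent. At 70x, chance failure to sample the other homolog across many independent fragments is not credible either.

A deletion would remove one parent's alleles, but it would also halve total depth, and depth is normal. Mapping bias is limited by using both assemblies. Moreover, a misassembled region, troublesome repeat or ancestral homozygous patch should recur across lines that share an ancestor and pipeline, whereas each tract appears only once.

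Meiosis also produces conversions of this size. However, rich medium suppresses sporulation, and meiosis followed by mating or return to growth should leave extensive homozygosity in affected lines, rather than a few terminal tracts in the whole experiment.

Could many events have fallen between markers? With fairly even 40 bp spacing, kilobase tracts would scarcely be missed, although very short events and repair from the identical sister chromatid can remain invisible.

The tracts can therefore be read with high confidence as real, copy-neutral loss of heterozygosity, most likely from mitotic gene conversion. Each should be counted as one event, giving 60/(24 × 1,000) = 0.0025 interstitial events per genome per generation in this hybrid under these conditions. The Poisson standard error is √60/24,000, or about 0.0003. The terminal tracts should be reported as a separate class over the same denominator, and the two rates added for the overall event rate.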